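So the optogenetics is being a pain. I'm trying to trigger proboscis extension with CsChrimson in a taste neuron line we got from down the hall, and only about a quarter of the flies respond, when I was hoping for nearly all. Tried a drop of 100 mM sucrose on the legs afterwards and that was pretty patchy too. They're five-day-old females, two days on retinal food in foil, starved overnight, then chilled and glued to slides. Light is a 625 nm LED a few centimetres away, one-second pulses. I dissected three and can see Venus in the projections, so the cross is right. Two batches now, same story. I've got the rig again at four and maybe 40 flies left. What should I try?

The patchy sucrose response points to the flies' condition, most likely incomplete recovery from chilling and gluing, or too little hunger. Mount about 20 now with minimal chilling, or aspirate them into cut pipette tips, keeping the proboscis free. Rest them for one to two hours in a dark, humid box. Leave the others starving on wet tissue.

At four, let them drink water to satiety, test the light, then check with 500 mM sucrose, on the labellum if the legs are enclosed. If both fail, try the remaining flies at 24 to 36 hours of starvation. If only sucrose works, bring the LED to about a centimetre at full power.

If light still fails, give the next batch 0.4 mM retinal for three to five days, including in the starvation water.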